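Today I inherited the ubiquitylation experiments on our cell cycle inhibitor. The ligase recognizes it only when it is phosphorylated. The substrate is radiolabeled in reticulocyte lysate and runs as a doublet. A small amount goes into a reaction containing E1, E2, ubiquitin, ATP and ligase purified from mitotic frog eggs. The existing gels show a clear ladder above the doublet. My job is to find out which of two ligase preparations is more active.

That doublet makes me wonder whether the lysate has phosphorylated the protein. When would that hurt me? In whole mitotic extract, phosphates acquired during translation can speed a substrate toward a hyperphosphorylated form that escapes destruction. There I would treat a parallel portion with alkaline phosphatase beads, spin it through a desalting column and compare it with untreated material.

But my reaction uses purified ligase, without the extract's mitotic kinase activity to drive that escape. The phosphates from translation may even be what the ligase recognizes. If I removed them, they might not be restored, and the ladder could largely disappear. I will use the substrate untreated, as before.

I will divide one translation between the two preparations, matching the ligase amount and lysate fraction, and include a reaction without ligase. At each time point, I will divide the ladder signal by the total substrate signal in that lane and subtract the corresponding value without ligase. Then I can compare the early slopes, repeating with the same lysate lot.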